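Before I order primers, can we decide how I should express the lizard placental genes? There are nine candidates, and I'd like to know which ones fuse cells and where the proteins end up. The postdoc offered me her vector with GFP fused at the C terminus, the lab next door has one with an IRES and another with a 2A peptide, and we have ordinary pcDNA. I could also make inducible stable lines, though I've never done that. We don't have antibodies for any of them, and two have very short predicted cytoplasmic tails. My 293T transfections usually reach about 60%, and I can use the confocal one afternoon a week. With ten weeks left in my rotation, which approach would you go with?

I'd use ordinary pcDNA and make two versions of each gene: untagged and alone on its transcript to test fusion, and HA-tagged to see where the protein goes. Transient transfection at 60% is plenty, and stable lines would eat much of your rotation.

Order one forward primer with a Kozak sequence and two reverse primers per gene, one keeping the native stop and one adding a short linker, HA and a stop. For the two with short tails, where even a small tag could disturb trafficking, put HA a few residues after the predicted signal peptide cleavage site, if they have one. Check the predicted topology of all nine before ordering.

For fusion, transfect 293T at about 70% confluence in 24-well plates with 400 ng of candidate and 100 ng of GFP plasmid. Include syncytin-1 and empty vector as controls. At 24 and 48 hours, add Hoechst and count green cells with three or more nuclei on an ordinary fluorescence microscope. Repeat weak or negative candidates without GFP plasmid, staining nuclei and F-actin. Run the tagged versions alongside, since even HA can destabilise or misplace a protein, and those that still fuse give you more trustworthy localisation.

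For imaging, use polylysine-coated coverslips, fix at about 24 hours and stain with anti-HA. Fixed slides keep in the fridge until your confocal afternoon. Staining without permeabilisation will also show surface delivery wherever the tag faces outward.

I'd keep the IRES vector out of the screen. It can make a weak fusogen look inactive even in green cells, possibly by lowering expression. If you need it later for sorting, check each gene against its pcDNA version, since a strong control can hide the problem. I'd skip 2A, which leaves about 20 residues on the upstream protein, and save the GFP fusion for live imaging later, because a bulky tag on the tail can alter fusion.

Allow three weeks for cloning, four for screening and three for repeats. A negative may just mean that human cells lack the receptor, so check expression of the tagged version by anti-HA Western, then try the untagged one in a few other lines, ideally including a reptile one at its usual temperature, with a positive control in each.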